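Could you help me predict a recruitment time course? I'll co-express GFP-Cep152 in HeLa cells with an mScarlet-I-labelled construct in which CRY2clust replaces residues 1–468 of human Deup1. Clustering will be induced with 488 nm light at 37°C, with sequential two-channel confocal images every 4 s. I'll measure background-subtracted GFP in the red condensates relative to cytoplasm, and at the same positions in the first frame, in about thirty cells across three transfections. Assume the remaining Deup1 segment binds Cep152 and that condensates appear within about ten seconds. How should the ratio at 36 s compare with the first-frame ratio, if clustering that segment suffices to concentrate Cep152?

In the first frame, the Deup1 fusion should still be largely dispersed. Even if it has already bound GFP-Cep152, the positions where condensates will later form should look like the surrounding cytoplasm, giving a ratio near 1. Clustering then concentrates the binding sites. With condensates present by about 10 s, there are roughly 25 s left for recruitment, which is ample for a soluble protein to diffuse a few micrometres, and any Cep152 already bound will be carried in as they form.

Could CRY2clust or GFP produce that enrichment independently of Deup1? This would require appreciable affinity between the clustering module and GFP-Cep152. GFP is not a recognised CRY2 partner, mScarlet-I is not expected to pair with it, and simply entering a condensate would not raise its concentration above that of the cytoplasm. A condensate lacking the Deup1 segment is the usual comparison for demonstrating specificity, but you are taking binding to that segment as given, and any incidental capture would only add to the rise. It does not alter this prediction.

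The size of the increase will depend on affinity and expression levels, so compare paired values within each cell and summarise them by transfection. If clustering the segment suffices, the ratio at 36 s should be clearly higher than in the first frame, rising from about 1 as GFP-Cep152 accumulates in the red condensates.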